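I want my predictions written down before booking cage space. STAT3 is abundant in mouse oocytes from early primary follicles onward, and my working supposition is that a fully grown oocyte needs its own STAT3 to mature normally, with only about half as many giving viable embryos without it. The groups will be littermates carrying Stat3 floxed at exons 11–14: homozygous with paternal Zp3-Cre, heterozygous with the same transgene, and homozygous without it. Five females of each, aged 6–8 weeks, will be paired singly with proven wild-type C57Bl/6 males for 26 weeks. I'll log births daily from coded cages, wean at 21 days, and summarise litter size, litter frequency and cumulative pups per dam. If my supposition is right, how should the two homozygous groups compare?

The prediction depends first on whether the fully grown oocytes will actually lack STAT3. The protein is already present in early primary follicles, around when Zp3-Cre becomes active, so some will predate excision. However, the oocyte then grows for roughly two to three weeks and increases in volume by several tens of times. Even perfectly stable protein would be diluted to a few percent, and turnover would reduce it further. Leftover transcript is likewise a small stock compared with what continued transcription would supply. Zp3-Cre is normally very efficient, and paternal inheritance avoids unwanted deletion from Cre carried in the egg. Substantial persistence is therefore unlikely. Genotyping pups will confirm excision, since essentially all should inherit a deleted maternal allele.

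The second question is whether halving embryo viability would halve litter size. Losses could be hidden if females produced far more embryos than the uterus could carry, but full masking would require about a twofold surplus. Naturally mated mice of this type ovulate roughly eight to ten eggs and deliver roughly six to eight pups, leaving little such reserve. A defect in maturation or embryo viability also acts after follicle selection, so it should not recruit replacement eggs. The wild-type sires give every embryo a functional Stat3 allele, preventing the lethality of null embryos from confusing the comparison.

If the supposition is right, homozygous Cre-positive dams should have litters about half the size of those from homozygous Cre-negative dams, roughly three or four pups against seven. Litter frequency should be similar or slightly lower, because very small pregnancies and litters are more easily lost. Over perhaps five or six litters in 26 weeks, that gives roughly 15–22 pups per dam against 35–42, with cumulative curves diverging steadily from the first litters. A difference that large should be evident with five females per group.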